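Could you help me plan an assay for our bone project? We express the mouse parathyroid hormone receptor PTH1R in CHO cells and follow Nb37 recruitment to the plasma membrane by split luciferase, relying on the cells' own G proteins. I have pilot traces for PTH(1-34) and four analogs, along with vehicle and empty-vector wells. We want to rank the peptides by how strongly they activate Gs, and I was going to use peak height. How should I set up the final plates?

Rank the peptides by the response that remains when Gq/11 is blocked. Although Nb37 is known as a Gs sensor, it also reports a Gq/11-dependent signal, and PTH1R can couple to both families. At the plasma membrane, that extra signal tends to be fast and brief, so an analog could win on peak height by activating Gq/11 well. Your controls would miss this because the extra signal also requires both agonist and receptor.

1. About 24 hours after transfection, wash and lift the cells, then pellet them at 500 × g for 3 minutes.
2. Resuspend in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, with 5 µM coelenterazine-h.
3. Give half the suspension the Gq/11 inhibitor YM-254890 at 1 µM, and the other half matched DMSO (0.1%).
4. Dispense 100 µL per well into white plates and incubate for 30 minutes at 37°C. **Keep the inhibitor present for the entire assay.**
5. Read a 5-minute baseline at 30-second intervals.
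6. Add each peptide or vehicle to wells from both halves, and read for 30 minutes.
7. Divide each well's luminescence, L, by its mean baseline, L₀. Within each half, calculate ΔLum = mean(L/L₀, peptide) − mean(L/L₀, vehicle).

Use ΔLum with inhibitor for your Gs ranking. Subtract it from the DMSO value to estimate each peptide's Gq/11 component, remembering that pathway crosstalk could make this inexact. Compare whole curves before extracting peaks or areas.

The evidence for this effect comes from two other receptors overexpressed in HEK293 cells at high agonist concentrations, so your paired wells must establish its size in CHO cells. A p63RhoGEF recruitment sensor can confirm that Gq/11 is activated and then blocked. Wherever treated and untreated traces match, you can drop the inhibitor.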